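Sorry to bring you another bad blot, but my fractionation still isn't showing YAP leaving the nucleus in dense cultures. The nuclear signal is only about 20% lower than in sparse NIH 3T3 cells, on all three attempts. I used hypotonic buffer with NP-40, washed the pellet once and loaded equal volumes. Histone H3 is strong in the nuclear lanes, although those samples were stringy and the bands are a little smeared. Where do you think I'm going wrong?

I suspect your nuclear pellet is carrying cytoplasm or unbroken cells, which would mask YAP leaving. Dense cultures easily overwhelm the same volume of buffer and a single wash. Strong H3 shows that nuclei are present, but says nothing about purity.

Reprobe your existing membranes for GAPDH or tubulin and compare H3 between lanes. That should help separate these causes:

- Cytoplasmic carryover would show as GAPDH or tubulin in the nuclear lanes. Swell cells for 15 minutes on ice in about ten pellet volumes of buffer, add NP-40 to 0.5% and vortex for ten seconds. Check for free nuclei with trypan blue, spin at 500 to 800 g for five minutes, and wash gently three times without detergent.

- Unequal loading would show as stronger H3 in the dense samples. Equal volumes from dense plates contain more nuclei, which could hide a large drop per cell. Start with equal cell numbers, load 10 to 15 µg, and normalize to lamin B1 or unsaturated H3.

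- Released DNA explains the stringiness and smearing, and makes loading unreliable. Sonicate the final nuclear lysate, or treat it with Benzonase and magnesium before adding SDS. If the pellet turns stringy during washing, nuclei are breaking early and trapping cytoplasm, so reduce NP-40 to 0.1% and keep 1.5 mM magnesium chloride in the buffer.

- The cells may not be fully contact inhibited. If the fractions are clean and evenly loaded, hold cultures for two days past confluence and avoid feeding just before harvest, since fresh serum drives YAP into the nucleus.

Alongside the next prep, stain sparse and dense coverslips for YAP. Clear nuclear exclusion there puts the fault in the fractionation, and the nuclear to cytoplasmic intensity ratio is a perfectly good readout to fall back on. And there's no need to apologize, since three matching results point to something systematic that you can fix.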